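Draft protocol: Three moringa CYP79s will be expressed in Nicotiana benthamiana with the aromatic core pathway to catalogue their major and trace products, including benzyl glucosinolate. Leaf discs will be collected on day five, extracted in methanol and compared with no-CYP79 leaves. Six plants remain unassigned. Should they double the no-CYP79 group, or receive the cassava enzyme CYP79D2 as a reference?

Comments: Trace products will be judged against a baseline that the tissue itself manufactures. Such a baseline may respond to the treatment, and measuring it more precisely in untreated tissue cannot tell you whether it does.

Here, the roughly 1 nmol/g of benzyl glucosinolate in no-CYP79 leaves can disappear when an active CYP79 joins the pathway. This is known only from very active enzymes, and competition is an unproven explanation. If a moringa enzyme has that effect, its own trace product could be dismissed as background. CYP79D2 uses valine and isoleucine, so it can expose such a shift and is the better use of the plants.

1. Give the six plants CYP79D2, with downstream genes and strain doses matching the other groups.
2. Measure every product in both controls, and list them beside unsubtracted candidate values and detection limits.
3. If CYP79D2 lowers the background, subtract neither control, since weaker enzymes may lower it less.
4. Count a significant excess over no-CYP79 leaves as support, and an equal signal as unresolved, since it could be entirely the enzyme's.
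5. Treat the catalogue as conditional on the aromatic pathway, and repeat with the aliphatic set before ranking or excluding substrates.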